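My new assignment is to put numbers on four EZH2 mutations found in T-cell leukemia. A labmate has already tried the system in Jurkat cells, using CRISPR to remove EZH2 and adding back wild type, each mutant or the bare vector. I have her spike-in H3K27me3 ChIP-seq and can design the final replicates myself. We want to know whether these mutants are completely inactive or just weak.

Telling weak from inactive depends on where I put zero, and bare vector could put it too high. EZH1 can accumulate when EZH2 is missing, then recede once active or inactive EZH2 returns. The vector cells may have a source of methylation that the rescued cells largely lose. If that were worth a fifth of the true range, a mutant with a fifth of normal activity would vanish on subtraction.

So the final replicates need a catalytically dead rescue. I will use Y731F after checking isoform numbering, sort all arms for matched, near-endogenous expression, and confirm protein levels and PRC2 assembly. Using normalized signal over fixed targets, each replicate gets scored as 100 × (mutant − dead)/(wild type − dead).

Any mutant that fails to express or assemble gets flagged and compared with bare vector, because lingering EZH1 could pass for residual activity.

I cannot assume this happens in Jurkat, and the EZH1 explanation is unproven. I will blot EZH1 in every arm and plot bare vector separately to see whether the baselines actually differ.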